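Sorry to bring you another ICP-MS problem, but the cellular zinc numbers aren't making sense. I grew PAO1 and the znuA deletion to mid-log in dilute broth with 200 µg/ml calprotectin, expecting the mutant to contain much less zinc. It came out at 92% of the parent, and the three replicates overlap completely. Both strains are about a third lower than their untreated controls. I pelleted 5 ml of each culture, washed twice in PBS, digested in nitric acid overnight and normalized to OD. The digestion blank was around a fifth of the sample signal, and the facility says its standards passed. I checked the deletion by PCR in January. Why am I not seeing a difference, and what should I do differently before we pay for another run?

Most likely the similarity is real. PAO1 has other zinc uptake routes, including pseudopaline, and zinc-limited cells tend to slow their growth while holding zinc near a minimum. Your mutant could therefore make fewer cells with almost the same zinc per cell.

Background is the next suspect. Your blank alone couldn't hide a large difference, but it misses zinc from PBS, cell surfaces and carried-over calprotectin.

Before paying again, I'd work in this order:

1. Compare growth at 0, 100, 200 and 400 µg/ml calprotectin, with and without zinc. A mutant defect that zinc rescues supports the biological explanation and identifies a useful dose.
2. Wash twice in cold buffer containing 1 mM EDTA, then twice in Chelex-treated buffer, to remove surface zinc.
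3. Harvest 20 to 25 ml and use trace-metal-grade acid and metal-free tubes, aiming for a blank below 5% of the signal.
4. Normalize to protein or to sulfur measured in the digest, since starvation can change biomass per OD.
5. Submit a small pilot, including cell-free medium with calprotectin taken through every step. A reading well above the digestion blank reveals carryover or contamination.

If clean samples still match, measure a Zur-regulated transcript such as rpmE2 by RT-qPCR across those doses. Induction at a lower dose in the mutant would show greater zinc starvation even when total zinc barely changes.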